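Reading hastily, I'd conclude from continuously induced yeast that silenced chromatin barely obstructs a foreign RNA polymerase. Two hours after induction, though, the block is strong. It leaks with longer exposure, possibly because the abundant enzyme exploits occasional openings.

Natural killer cells mislead similarly. In mixed blood cultures, low oxygen suppresses their interferon response on day three, but the difference reverses by day seven, probably because dividing controls lose output. In both, waiting spoils a clear contrast.

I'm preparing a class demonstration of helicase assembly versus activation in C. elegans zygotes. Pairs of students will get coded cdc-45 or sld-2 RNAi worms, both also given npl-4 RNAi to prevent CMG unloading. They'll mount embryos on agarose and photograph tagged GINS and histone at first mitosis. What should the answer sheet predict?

My contrast, too, arises early and is inspected late. The two depletions are my comparison groups, and S phase is the wait. Without CDC-45, CMG never assembles. Without SLD-2, GINS is recruited, yet little remains by mitosis, possibly because inactive CMG is fragile. Both groups will look dim, and students would call both proteins assembly factors.

Since mitotic loss cannot separate these defects, I'll remove npl-4 RNAi and have them film the female pronucleus from the end of meiosis II, alongside untreated embryos. The sheet will predict prolonged condensation in both depletions, with GINS absent from the chromosomes after cdc-45 RNAi but persisting above the nucleoplasmic level after sld-2 RNAi.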